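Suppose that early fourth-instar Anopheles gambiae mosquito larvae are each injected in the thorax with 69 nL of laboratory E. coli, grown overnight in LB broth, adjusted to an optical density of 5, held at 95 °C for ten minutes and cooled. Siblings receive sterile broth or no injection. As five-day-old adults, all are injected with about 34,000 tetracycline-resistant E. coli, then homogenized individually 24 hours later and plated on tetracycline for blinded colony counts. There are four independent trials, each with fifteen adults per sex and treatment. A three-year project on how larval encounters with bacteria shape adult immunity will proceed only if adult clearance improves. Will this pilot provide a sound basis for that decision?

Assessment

Colonies on tetracycline will count the challenge bacteria still alive after 24 hours. Could other organisms distort that count? The antibiotic should suppress most resident flora, and the larval inoculum cannot contribute, since ten minutes at 95 °C kills E. coli. Could wounding masquerade as a bacterial effect? The broth and uninjected groups separate those explanations. Is the sample too thin? Sixty adults per sex and treatment, counted blind across four trials, should reveal a substantial, consistent difference.

The pilot should therefore show whether dead bacteria given to larvae improve adult clearance. But the project concerns bacterial encounters generally, so can dead cells stand in for living ones? They should be noticed. An optical density of 5 is roughly four billion cells per milliliter, so 69 nL delivers a few hundred thousand, and the peptidoglycan that insect immune receptors recognize survives heating. I would expect an initial response, and killed bacteria can prime insects.

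Must that response last, though? The larvae have to finish their instar, pupate and live five days as adults, which means over a week and extensive tissue remodeling. Dead cells provide one dose that can be engulfed and degraded. Live cells can multiply, keep shedding cell wall fragments, damage tissue and persist through metamorphosis. If stronger adult clearance depends on that continuing stimulation, heating removes its cause. None of the three groups would reveal this. A positive result would be informative, but a negative one could cancel three years of work without a live infection ever having been tested.

I would not let the decision rest on this pilot unchanged. I cannot say that killed cells will fail, but I am fairly sure the risk of a misleading negative is too large for that stopping rule. Add a sibling group injected with live, tetracycline-sensitive E. coli at a dose most larvae survive, so that carryover cannot grow on the plates, and decide with that comparison in hand.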